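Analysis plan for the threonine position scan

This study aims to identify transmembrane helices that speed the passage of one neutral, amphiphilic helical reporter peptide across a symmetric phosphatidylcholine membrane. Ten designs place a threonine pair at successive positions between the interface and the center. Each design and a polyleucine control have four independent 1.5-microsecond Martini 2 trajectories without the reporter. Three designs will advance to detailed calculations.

The usual first choice would be to advance the helices that admit the most water or thin the membrane most. That would undervalue central threonines, which can assist crossing by depleting core lipid tails while remaining dry. Tail depletion will therefore be the primary measure.

After excluding designs that lose their transmembrane orientation, we will obtain T by averaging tail beads within a lateral distance of 2.0 nm from the helix and a vertical distance of 0.5 nm from the midplane. Designs will be ranked by T(control) − T(design), largest first.

The secondary measure will be W(design) − W(control), where W is the mean water bead count within 2.5 nm laterally and 2.0 nm vertically. It will separate similar candidates and be inspected by leaflet for off-center pairs. Both measures will be plotted against depth with replica errors. Unresolved comparisons will go to the deeper pair, and dryness will never disqualify a central design.

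Because the approach is unvalidated and reports are mixed, we will verify it by calculating crossing barriers for the three finalists and the most hydrated design.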